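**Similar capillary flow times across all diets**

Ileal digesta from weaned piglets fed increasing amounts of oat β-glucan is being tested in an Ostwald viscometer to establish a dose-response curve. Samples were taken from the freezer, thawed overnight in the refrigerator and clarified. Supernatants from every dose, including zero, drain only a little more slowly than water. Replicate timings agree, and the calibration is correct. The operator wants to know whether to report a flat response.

Digesta that has been frozen can show almost none of its β-glucan viscosity. The likely cause is aggregation that cold thawing fails to reverse. Because the change is in the sample, a correctly calibrated capillary can still give a false negative. Repeat the measurements with a heating step before accepting the curve.

1. Thaw and mix the samples, setting aside some whole digesta.
2. Centrifuge for 10 minutes at 12,000 × g and divide each supernatant between two tubes.
3. **Seal one tube and heat it for 10 minutes at 80°C**, then mix and cool it. Leave its partner unheated. Include the zero-dose samples, whose viscosity may roughly double.
4. Equilibrate both tubes at 20°C and time their flow. Have wider calibrated capillaries ready, since viscosity can rise tenfold to over a hundredfold.
5. Calculate viscosity as capillary constant × flow time × density. Shear rate varies with bore and flow speed, so confirm thick samples against controls at a fixed shear rate on a rheometer.
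6. Report both curves. At each dose, subtract the heated zero-dose value for the same basal diet from the heated value. Use log-transformed data for statistical tests.

Three further checks are sensible, although they have not been validated. First, heat some reserved whole digesta before spinning, because centrifugation may discard aggregates. This may also extract polymer that never dissolved in the gut, so compare the two orders and keep to one. Second, add lichenase to a heated, cooled aliquot. A fall toward control viscosity implicates β-glucan. Third, measure some new samples before and after freezing, with and without heat, and divide stored by fresh values to estimate recovery.

The heated curve describes how much thickening can be recovered from the liquid phase. For viscosity in the piglet itself, use fresh, unheated material.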